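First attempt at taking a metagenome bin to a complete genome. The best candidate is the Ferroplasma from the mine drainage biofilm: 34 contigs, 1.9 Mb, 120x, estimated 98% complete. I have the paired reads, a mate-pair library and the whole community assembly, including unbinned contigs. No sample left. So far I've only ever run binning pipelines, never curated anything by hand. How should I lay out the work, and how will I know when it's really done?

Work in rounds of mapping, fixing and joining, saving each version. At 120x with mate pairs, closure is realistic, though strain variation could prevent it.

First map both libraries to the whole community assembly. Check each bin contig for consistent depth, GC and taxonomy, and break it wherever pairs stop spanning. Recruit unbinned contigs linked to the ends, since binners often miss rRNA genes and IS elements. Check mate-pair orientation and insert size before trusting links. Then try reassembling the recruited reads and their mates in SPAdes, which may save much handwork.

Order the contigs using about five or more unique links per join, with Bandage to show alternatives. BLAST their ends against the whole assembly for overlaps and bridging contigs, counting each overlap once when merging. Fill other gaps in Geneious or Consed by extending ends with reads and their unplaced mates, remapping the full read set each round. Leave repeats until last, anchoring each copy in unique flanks. With some assemblers, a collapsed repeat contig ends in one copy's flank and mismatches at the others. If the rest of the overlap and the pairs agree, trim that tip and keep the local flank. Ferroplasma populations recombine, so where paths fork, follow the dominant linked variant and record the other.

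You're done when it is circular, has no Ns, and has read support throughout, with pairs spanning every join and no unexplained clipping or depth jumps. Completeness scores can't establish that, and GC skew is only a rough guide in archaea. If a repeat outspans your inserts, report a curated draft with the ambiguity marked.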